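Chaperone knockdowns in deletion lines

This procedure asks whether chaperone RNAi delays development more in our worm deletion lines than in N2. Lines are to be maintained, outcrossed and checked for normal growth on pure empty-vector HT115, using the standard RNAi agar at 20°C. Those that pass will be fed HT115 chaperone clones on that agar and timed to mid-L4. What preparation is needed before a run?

These lines need only the ordinary controls. Revalidation is needed when a line is checked on one food and assayed on another, because the switch can expose a background mutation. RB2355, for example, looks nearly normal on OP50 but is severely delayed on HT115 without RNAi, through *chca-1* rather than its listed *lev-1* deletion. Here the routine growth check already takes place on the assay food.

1. Confirm the deletion by PCR and check the outcrossing record, to catch mix-ups and limit ordinary background variation.
2. Collect synchronized eggs from each line and N2, so that differences in starting age do not look like delay.
3. Include empty-vector plates for both genotypes, so that each knockdown has its own baseline.
4. Include a clone with a known visible phenotype, to show that the plates induce RNAi.
5. Calculate each genotype's delay relative to empty vector and compare those delays, since the question concerns the response to knockdown.

Run the assay without adding a second diet, and take any hits through the usual confirmation with an independent allele.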